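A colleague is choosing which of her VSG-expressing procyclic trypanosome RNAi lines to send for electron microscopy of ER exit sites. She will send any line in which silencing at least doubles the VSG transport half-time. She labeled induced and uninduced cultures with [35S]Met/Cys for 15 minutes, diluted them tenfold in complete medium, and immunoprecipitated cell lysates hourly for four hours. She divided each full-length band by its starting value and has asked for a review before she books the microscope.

The shortlist should wait until she knows that dilution ended the labeling. Some lines of this type keep incorporating for up to 30 minutes, which hides early loss and leaves the starting value too low. A fifth more label stretches the apparent half-time by about a quarter. The error need not cancel between induced and uninduced cultures, and hourly samples can miss it.

She should chase both cultures with and without cycloheximide, trying 10–100 µg/mL, and recover VSG from cells and medium at 0, 5, 10, 20 and 30 minutes. Only a few related lines are known to behave this way, so wherever the drug-free total is flat, her curves can stand.

Wherever it climbs, she should repeat the four-hour chase in biological triplicate, with the lowest effective dose already in the warm diluent for both cultures. Rescaling to the peak is a poor repair because transport has begun by then. She can then fit F(t) = exp(−kt) and compare half-times, ln(2)/k, with confidence intervals. Comparing late decay with and without drug will help reveal any effect on trafficking itself.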